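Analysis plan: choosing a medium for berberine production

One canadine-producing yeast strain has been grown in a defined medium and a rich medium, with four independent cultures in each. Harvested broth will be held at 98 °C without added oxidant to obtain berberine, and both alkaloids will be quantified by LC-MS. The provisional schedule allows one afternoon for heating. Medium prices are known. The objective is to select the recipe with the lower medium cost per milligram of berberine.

Costs will be calculated from each broth's plateau titer, and the heating schedule will be extended accordingly. Canadine disappears at the first step of a four-electron conversion, long before berberine finishes forming. An afternoon's heating can remove most of it while delivering only about a quarter of the attainable new product. An early comparison could therefore favor the faster broth over the more productive one.

**Baseline and calibration.** Canadine (S0) and berberine (P0) will be measured in every culture before heating. Standards will cover the theoretical maximum, which in mass units is 0.99 × S0 + P0.

**Heating.** Replicate capped aliquots with matched air headspace will be withdrawn at 0, 4, 12, 24, 36 and 48 hours. We expect to need about 36 hours, but no optimum has been established.

**Calculations.** Using molar canadine S and berberine P, we will tabulate consumption, 1 − S/S0, net yield, (P − P0)/S0, and the deficit, S0 − S − (P − P0). The baseline subtraction prevents berberine made during growth from being credited to heating. No yield will be assumed, since values from around a third to 80% are plausible.

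**Endpoint.** Each broth will be considered finished when berberine stops increasing beyond replicate error between samples at least 12 hours apart. Broths still gaining at 48 hours will be followed further. The deficit will count as potential product until berberine plateaus or declines.

**Interpretation.** Slowly reacting intermediates are the likely but unproven source of late product. We will check whether late berberine gains exceed simultaneous canadine losses, and inspect m/z 338 for dihydro species.

**Decision.** Medium price per liter will be divided by total plateau berberine in mg/L, and the recipes compared using independent cultures as replicates. Required heating times will be reported alongside the costs. The time course will be repeated before applying the estimate to another vessel, aeration regime or temperature.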